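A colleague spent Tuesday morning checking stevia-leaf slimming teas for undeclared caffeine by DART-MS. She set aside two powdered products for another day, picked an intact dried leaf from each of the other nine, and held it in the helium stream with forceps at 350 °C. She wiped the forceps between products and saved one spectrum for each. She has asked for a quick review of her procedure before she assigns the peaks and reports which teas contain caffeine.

Most people would reach for forceps too, because a leaf seems safely solid. Yet hot gas can singe it and sweep crumbs into the inlet, causing carryover that wiping forceps cannot remove.

She should inspect the interface, obtain a clean blank and repeat with 10 mg of leaf in the tip of a twice-folded filter-paper cone, clamped shut with its tip on the gas axis. Analytes escape through the pores while debris stays inside. Thirty seconds at 350 °C is a reasonable start. Her powders can run likewise, using 20 mg at 200 °C.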